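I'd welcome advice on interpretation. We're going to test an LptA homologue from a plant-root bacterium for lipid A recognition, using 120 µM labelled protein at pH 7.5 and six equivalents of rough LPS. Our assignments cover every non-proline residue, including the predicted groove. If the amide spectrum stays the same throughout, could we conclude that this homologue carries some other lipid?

With assignments that complete, you needn't fear a site hidden among unobserved residues. My concern is drawing a negative conclusion from a ligand that barely dissolves. A protein that seldom encounters its partner gives the same spectrum as one that doesn't recognise it.

Your six equivalents could supply very little accessible lipid A, sending you after another cargo for a true LPS carrier. E. coli transport proteins can appear inert towards rough LPS, detergent or no detergent. Whether yours does is unknown, but you would have to exclude it.

Make smooth LPS your first titrant, because its water-loving O-antigen improves dispersal even if the protein ignores those sugars. Go from about 0.1 to 0.8 mg/mL in matched buffer without detergent, extending towards 2 mg/mL if needed. The E. coli proteins give small, unsaturated shifts around 0.8 mg/mL. Compare peak heights with the starting spectrum before each addition, as certain proteins lose domain-wide signal at 0.2–0.5 mg/mL, probably on micelles. Count either clustered shifts or such losses as evidence of binding.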